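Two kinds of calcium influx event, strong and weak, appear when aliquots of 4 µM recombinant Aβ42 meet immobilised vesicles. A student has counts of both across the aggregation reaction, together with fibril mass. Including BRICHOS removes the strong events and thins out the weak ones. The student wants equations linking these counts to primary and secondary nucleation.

Calling the strong events secondary would confuse lost activity with lost production. Each population's abundance O follows

dO/dt = k₁m^p + k₂m^q·M − k₃O,

where m is monomer, M is fibril mass, and p and q are reaction orders. The terms describe primary formation, secondary formation and removal. Counts are proportional to fO, where f is the active fraction.

Blocking fibril surfaces lowers k₂ but leaves k₁, so some production persists. Neutralisation lowers f and can erase counts from either route. Suppression exceeding the kinetic prediction therefore implicates f, and a primary population can vanish while a secondary one survives.

The equation supplies better tests. Early on, M is small, so a substantial rise implicates k₁. Check this by fitting several concentrations globally. Adding 2% seeds supplies M immediately and favours secondary products. An unrelated inhibitor that lowers only k₂ spares primary products, comparing reactions at their own half-times. Finally, adding BRICHOS to preformed aggregates tests for action after formation.

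Assign origin when these agree. Counts alone cannot distinguish binding from disassembly.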